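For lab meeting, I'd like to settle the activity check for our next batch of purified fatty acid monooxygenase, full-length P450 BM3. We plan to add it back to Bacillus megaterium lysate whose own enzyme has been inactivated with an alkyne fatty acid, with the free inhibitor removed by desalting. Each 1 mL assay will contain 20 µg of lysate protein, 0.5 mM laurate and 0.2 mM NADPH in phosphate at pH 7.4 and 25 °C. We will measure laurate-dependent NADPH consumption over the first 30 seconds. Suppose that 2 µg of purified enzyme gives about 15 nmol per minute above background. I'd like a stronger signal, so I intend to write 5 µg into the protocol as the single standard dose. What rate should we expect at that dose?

Simple proportion gives 15 × 5/2 = 37.5 nmol per minute, provided that the reagents last and each enzyme molecule is equally active at both doses.

The reagents should last. Thirty seconds would consume 37.5 × 0.5 ≈ 19 nmol of NADPH out of 200, and at most a similar amount of the 500 nmol of laurate and roughly 250 nmol of dissolved oxygen. Desalting has removed the free inhibitor, and your subtraction handles laurate-independent NADPH oxidation by the lysate.

Constant activity per molecule is less certain, because BM3 works as a dimer, with electrons passing between subunits, and loses activity when diluted to low nanomolar levels. At 119 kDa per subunit, 2 µg/mL is 2,000/119 ≈ 17 nM and 5 µg/mL is 5,000/119 ≈ 42 nM. Both should be mostly dimeric, although the higher dose could gain a little activity per microgram.

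The inactivated native enzyme is also still present and could exchange subunits with yours. However, the alkyne attacks the heme domain and should leave the reductase intact, so a damaged subunit can still supply electrons to a healthy partner's heme. Mixed dimers therefore should not poison your enzyme. They could instead help it, proportionally more at the lower dose, which would offset some of the gain from raising the concentration. Neither effect gives a good reason to expect a large departure from proportion.

I would write in 5 µg and expect about 38 nmol per minute above background. That is a fall in absorbance at 340 nm of 0.0375 mM per minute × 6.22 ≈ 0.23 per minute in a 1 cm cuvette. I am fairly confident of that as an approximation, but run 2 and 5 µg side by side once in this lysate before making it an acceptance value.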